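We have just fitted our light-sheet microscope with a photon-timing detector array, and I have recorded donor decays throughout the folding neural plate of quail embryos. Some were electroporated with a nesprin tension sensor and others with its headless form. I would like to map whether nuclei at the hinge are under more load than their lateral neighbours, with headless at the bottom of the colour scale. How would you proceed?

Verify headless before it anchors your scale. Truncated controls usually have shorter lifetimes than their sensors, but limited evidence shows two mouse nuclear envelope sensors reversing that order. Compare the means, confirm matching localisation, and check that headless is uniform across the plate. Include donor-only, which should read longest, and confirm that Rho-kinase inhibition shortens the sensor's lifetime.

Throughout, treat the fast decay as probable autofluorescence. Estimate its lifetime field-wide, fix it for each nucleus, and map only the slower lifetime. Even if headless reads longer, you can compare the force-responsive sensor between regions, with embryos as replicates.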